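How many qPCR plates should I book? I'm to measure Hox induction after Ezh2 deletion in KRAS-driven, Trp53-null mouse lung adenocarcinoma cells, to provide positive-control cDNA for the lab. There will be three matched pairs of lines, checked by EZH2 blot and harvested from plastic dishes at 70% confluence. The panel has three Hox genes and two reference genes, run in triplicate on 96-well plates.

The booking presumes that a repressor's classic targets will come on when it's removed. That presumption can fail when cells are grown differently from those that supplied the expectation, probably because some promoters keep their silencing mark. Null tumoroids of this very model retain H3K27me3 at Hox genes and leave them off, raising Foxp2 instead.

But mine will be harvested as monolayers, exactly the condition in which deletion raises Hox expression in these cells. Evidence and experiment match, so I can plan normally.

Six samples, five genes and three wells each make 90 wells. Adding a no-template well per gene and a no-RT well per sample and gene brings that to 125. I'll book two plates, keep each gene's samples together, and run the Hox panel as written.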